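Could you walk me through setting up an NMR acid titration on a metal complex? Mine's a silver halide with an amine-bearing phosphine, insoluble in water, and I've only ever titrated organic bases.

It works much like titrating an organic base, except that you also need to check that the ligand stays on the metal. Make up about 0.6 mL of 10 mM complex in dichloromethane-d₂, which allows cold work, or dry acetonitrile-d₃ if the salts won't dissolve (it can coordinate, and freezes near −45 °C). Protect it from light.

Test one equivalent of acid on a spare sample first. Triflic acid, and probably ethereal HBF₄, can precipitate silver halide and protonate the phosphorus even when cold, though more basic amines may tolerate them. If that happens with a chloride, use HCl in dioxane, which can keep silver bound, apparently as a soluble P–AgCl₂⁻ zwitterion. Add it at dry ice temperature, acquire at −70 °C, and stay at or below −50 °C until you know the sample's stability. You are then measuring chloride binding along with protonation, and with a bromide or iodide you would be mixing halides.

Prepare fresh 0.2 M acid in your solvent, so that 30 µL is one equivalent. Record proton and phosphorus spectra, then add 0.2 equivalents per amine at a time, mixing well and holding the temperature constant, until you reach about 1.5, stopping sooner if it decomposes.

Plot the shift of the CH protons next to nitrogen against equivalents, since the N–H is often broad. Expect a steady downfield movement that levels off near one equivalent per amine if protonation is complete. If you see separate sets of peaks, integrate them instead. A strong acid gives you stoichiometry, while a pKa requires a weaker reference acid whose value is known in that solvent.

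Broad phosphorus signals are normal for silver, but a precipitate or a large P–H doublet warns of decomposition. Ag–P splitting can be similar in size, but survives proton decoupling. Finish by adding a hindered base such as Hünig's base, which should restore the original spectrum unless added chloride stays bound, and titrate the free ligand for comparison.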